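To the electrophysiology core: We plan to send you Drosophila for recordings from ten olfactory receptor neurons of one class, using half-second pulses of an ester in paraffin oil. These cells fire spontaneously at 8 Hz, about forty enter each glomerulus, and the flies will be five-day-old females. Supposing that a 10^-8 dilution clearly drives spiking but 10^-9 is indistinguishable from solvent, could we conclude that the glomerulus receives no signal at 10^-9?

Reply: You would be measuring a few members of a group separately, then drawing a conclusion about the place where all their outputs meet. A small shared change can be buried in each member's fluctuations yet stand out in the sum, because independent fluctuations partly cancel.

With Poisson firing, your cells vary between trials by √(8/0.5), or 4 Hz. A 1.5 Hz response gives a detectability, d′, below 0.4 in one neuron, but up to 2.4 across forty. Your conclusion could therefore put the population's threshold too high.

A null from our electrodes would not predict a null in calcium imaging of the terminals. Imaging can resolve responses that averaged recordings miss, probably through pooling, although the evidence covers only one odor-receptor pair. Report our confidence interval as an upper bound, then image GCaMP6f by two-photon microscopy in six to eight flies. Measure ΔF/F over the glomerulus's labeled terminals as one region, average repeats within each fly, and require a signal that exceeds solvent and grows with concentration. If you later compare treatments, ask us for spike dose-response curves under each, since terminal calcium can change while firing does not.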